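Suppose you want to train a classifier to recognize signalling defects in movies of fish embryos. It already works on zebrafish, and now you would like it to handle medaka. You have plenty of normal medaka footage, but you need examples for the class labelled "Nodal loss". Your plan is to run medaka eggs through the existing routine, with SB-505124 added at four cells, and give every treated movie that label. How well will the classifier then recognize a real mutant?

You could get an excellent validation score from a classifier that has only learned to recognize dying eggs. Medaka given this compound before the blastula stage have been reported to fall apart, so your labels would attach Nodal's name to debris. An intact mutant might then be missed.

The remedy is at the bench. Let the eggs develop at 28 °C, chorions on, until you see blastulae, around six to eight hours after fertilization. Then, before gastrulation, add just 7.5 µM and leave it there. Film them beside solvent controls every five minutes, from about hour eight to hour forty-five.

Now label by what you see. You want whole embryos with missing somites and badly disrupted nervous systems, often with cyclopia. Expect little to be visible before late segmentation. Give disintegration its own class.

We don't know why early exposure is destructive, and the recipe has narrow support, from one strain in one laboratory. So try a few stages against a few doses before you generate the whole training set.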